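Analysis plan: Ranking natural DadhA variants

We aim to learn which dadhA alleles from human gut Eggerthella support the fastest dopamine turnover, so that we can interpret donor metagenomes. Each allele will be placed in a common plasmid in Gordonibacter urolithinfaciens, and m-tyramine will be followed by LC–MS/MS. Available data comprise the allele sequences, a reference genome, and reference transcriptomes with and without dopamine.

Co-induction is a better guide than annotation to the genes this enzyme needs. Activity in Gordonibacter depends on five accessory genes, dadhD–H, including helicase-domain and hypothetical genes, although the predicted membrane anchor is optional. A plasmid limited to subunits and regulators would therefore make every allele look dead.

We will build the common plasmid from the entire dopamine-induced cluster with its regulators (dadhA–I, dadR and dadS), borrowing no accessory set from elsewhere. Only after the reference construct yields m-tyramine will we exchange alleles and rank their rates.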